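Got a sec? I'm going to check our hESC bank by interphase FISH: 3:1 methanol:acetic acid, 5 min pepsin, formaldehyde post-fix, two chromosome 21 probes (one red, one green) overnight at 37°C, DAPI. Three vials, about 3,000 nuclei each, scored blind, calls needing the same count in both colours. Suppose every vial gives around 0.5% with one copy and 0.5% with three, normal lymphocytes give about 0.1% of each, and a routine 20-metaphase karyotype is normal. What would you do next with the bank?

Each vial would yield about 15 nuclei with one copy and 15 with three, against about three of each per 3,000 lymphocytes. That excess, repeated across vials, is too large to dismiss as counting noise.

The first question is whether it is technical. Requiring agreement between colours removes most isolated hybridisation failures and stray spots. It does not remove everything, because overlapping homologues can merge both signals, and the many replicating hESCs can show split signals that resting lymphocytes lack. These errors might contribute some tenths of a percent, so 0.5% is an approximate figure. However, they would mainly make the bank look worse than it is, and so would not overturn a decision to keep it.

The second question is whether an abnormal clone is emerging. A clone with a growth advantage should favour one class, usually the gain. Equal gains and losses at a low level fit sporadic missegregation much better, and that is expected in cultured pluripotent cells. A tiny clone cannot be excluded, but nothing here points to one. The normal karyotype is fully compatible, since 20 metaphases would contain only about 0.2 cells abnormal for chromosome 21, and that test excludes only mosaicism above roughly 14% with 95% confidence.

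The sensible next step is to keep and use the bank, recording a normal karyotype with about 1% of nuclei showing apparent chromosome 21 aneuploidy, probably non-clonal. These results do not justify discarding or subcloning it, as subclones would generate the same background again. Continue routine monitoring, roughly every ten passages, including a copy-number assay for the recurrent 1q, 12p, 17q and 20q11.21 gains that these probes do not assess. Investigate further if trisomy rises with passage or clearly outstrips monosomy.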